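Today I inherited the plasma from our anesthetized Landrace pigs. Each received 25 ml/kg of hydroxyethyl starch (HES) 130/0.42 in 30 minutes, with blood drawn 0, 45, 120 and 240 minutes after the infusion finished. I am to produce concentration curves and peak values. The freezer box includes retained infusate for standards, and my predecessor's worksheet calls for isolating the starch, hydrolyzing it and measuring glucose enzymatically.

These samples contain whatever survived cleavage and elimination, both of which run throughout infusion. By my “time zero,” most of the rise in substitution has happened. The enzyme misses substituted glucose, so infusate calibration would understate even the peak.

I will run o-toluidine alongside it on every sample and standard hydrolysate and report that total-glucose result throughout. I expect roughly 15–30% more from zero to 240 minutes, though the evidence is too narrow for a fixed correction. To check agreement, I will use ice-cold spiked blank plasma processed immediately, never time zero.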